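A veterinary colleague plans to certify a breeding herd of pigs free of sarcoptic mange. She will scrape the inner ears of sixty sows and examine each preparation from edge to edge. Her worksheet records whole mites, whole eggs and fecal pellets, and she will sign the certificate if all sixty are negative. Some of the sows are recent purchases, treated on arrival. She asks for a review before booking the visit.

A scraping delivers a mixture of crust, skin and whatever mite material comes away with them, whole or in pieces. In people, about a third of blade scrapings with scabies material contain fragments without a whole mite or egg. The figure for pig ears could be higher or lower, but this worksheet would pass any sow whose slide held only fragments, and the certificate rests entirely on negatives.

She should first define mite fragments (mouthparts, legs, body pieces, bristles or spines) and shell fragments (halves, slivers or scraps), with a second look at slivers and scraps. These categories are feasible to score, though an experienced reader might do just as well without them. To find out, the laboratory should take consecutive pig slides from its wider caseload, including 30 to 50 routine positives, and have all of them reread blind.

If two readers agree on fragments in routine negatives, she should add the categories and report results both ways. Treated sows belong on a separate list, as fragments alone do not prove live infestation. I recommend holding certification until this check is done.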